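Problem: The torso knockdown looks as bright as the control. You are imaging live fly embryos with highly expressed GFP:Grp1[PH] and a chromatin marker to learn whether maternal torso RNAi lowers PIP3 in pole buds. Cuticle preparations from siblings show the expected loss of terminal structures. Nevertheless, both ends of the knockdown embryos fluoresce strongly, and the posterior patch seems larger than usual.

At high expression, this probe can mark the poles, sometimes more broadly, even with Torso absent. Binding to other phosphoinositides is one unproven explanation. Overall brightness therefore cannot tell you whether PIP3 fell.

To resolve this, mount embryos posterior end down and take stacks every 30 seconds. Divide each bud's mean membrane signal by its mean cytoplasmic signal, then average the buds in each embryo. Plot these values against time to cycle 10 metaphase and compare groups at metaphase itself. Sampling two or three minutes early can miss the drop.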